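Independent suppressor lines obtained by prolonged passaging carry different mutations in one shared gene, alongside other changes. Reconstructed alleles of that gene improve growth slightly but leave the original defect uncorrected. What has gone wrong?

Most likely, the passaging selected for better growth under your culture conditions, and the shared gene is a general adaptation target. Independent hits show that a gene was under selection, but do not show that it suppresses your defect. Your reconstructions are probably giving the right answer.

The quickest test is to put one allele into the wild type and measure its advantage in both backgrounds. A similar benefit indicates general adaptation. So does finding the gene mutated in wild-type lines passaged identically, although a few lines can miss it by chance. Also assay the original defect directly in the evolved lines, since that decides what comes next.

- If the lines still have the defect, they have adapted to the medium or become tolerant of the defect, and you need a different selection.
- If the defect is corrected, the suppressor probably lies among the other changes. Set aside genes also hit in passaged wild type and group the rest by pathway, since each line may have altered a different member. Favour changes predicted to counteract the defect, and check for reversion, large deletions, duplications and mobile element insertions, which routine filtering can miss.
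- If restoring the shared gene to wild type in a corrected line abolishes rescue, it needs a partner mutation. Test combinations, using any frozen intermediates to see which arose first.

For a new selection, use conditions where the defect prevents growth altogether, start many independent cultures and pick survivors early. Passage wild-type controls alongside, screen for correction, and sequence the controls with the corrected lines. Starting from your reconstructed strain helps, because it already has the easy growth gain.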